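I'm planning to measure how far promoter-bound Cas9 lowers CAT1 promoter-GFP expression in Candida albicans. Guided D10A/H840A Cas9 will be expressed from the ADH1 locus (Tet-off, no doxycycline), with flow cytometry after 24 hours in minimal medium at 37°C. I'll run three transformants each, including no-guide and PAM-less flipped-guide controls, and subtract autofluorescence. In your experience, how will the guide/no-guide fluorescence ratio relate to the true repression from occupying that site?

The ratio should track the real effect closely. After autofluorescence subtraction, it is the fraction of expression remaining, so a ratio of 0.6 would mean about 40% repression from targeting that site.

The thing I'd ask myself is whether the protein could still cut, since a damaged promoter could also lower GFP. But D10A disables the RuvC domain and H840A disables the HNH domain, so both strand-cutting activities are gone. To shift a population's fluorescence appreciably, some residual activity would have to damage or mutate the promoter in a sizeable share of cells, and the double mutant isn't a credible source of that. Rare mutants would barely move the median of thousands of events, and a founder mutation would make one transformant disagree with the other two. I'm comfortable attributing the drop to binding.

The rest of the design supports that reading. Without doxycycline, the Tet-off promoter is on, so repression is already operating as the culture grows, and 24 hours allows enough divisions to dilute GFP made earlier. The no-guide strain carries the same burden of Cas9 expression, while the PAM-less flipped guide tests for effects of a loaded complex that cannot bind the site. I'd expect those two controls to match.

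Take the background-subtracted median for each transformant, divide by the no-guide average, and report one minus that ratio as the repression, with the spread across your three transformants.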